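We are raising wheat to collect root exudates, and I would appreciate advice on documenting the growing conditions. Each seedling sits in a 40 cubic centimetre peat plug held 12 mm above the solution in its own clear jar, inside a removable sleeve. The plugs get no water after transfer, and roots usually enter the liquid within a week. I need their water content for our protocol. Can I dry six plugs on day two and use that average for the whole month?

Day two may catch the plugs before their water supply changes. Wheat sends down several roots, and where three or more cling together, solution can rise between them and hold a plug above 70% water by volume. An unconnected neighbour may fall below 30%. Plan your sampling around that connection.

1. Record plug height and gap. Slide off the sleeves and view the roots through the jars, because pulling plants out can bundle them.
2. Tally plugs whose roots have not reached the liquid, enter it separately, or form a continuous wet strand together.
3. Sample every category present on day two and again after establishment. Remove the plant, oven dry the peat, and calculate percent water as 100 × grams lost / 40.
4. Give each category's proportion and moisture at both dates, noting which had a capillary connection.
5. Spread the bundled roots under a few spare plugs and check whether they dry relative to intact ones.

That last check matters because these rough percentages have little supporting evidence and may not carry over to wheat.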